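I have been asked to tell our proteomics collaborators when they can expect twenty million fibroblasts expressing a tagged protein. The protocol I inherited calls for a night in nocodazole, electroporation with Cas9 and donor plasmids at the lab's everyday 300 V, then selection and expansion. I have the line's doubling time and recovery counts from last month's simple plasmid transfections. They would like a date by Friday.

My date depends on survivors, and last month's cells were never arrested. Overnight nocodazole could make 300 V lethal to most. I'll arrest for 15 hours, start at 250 V in 4 mm cuvettes, and count against arrested, unpulsed cells. Since pretreatment barely helps knock-in, I'll also pulse untreated cells normally with 70 µg/ml in the cuvette, which might give about fourfold more. That rests on one reporter line, and findings elsewhere vary, so I need a DMSO comparison. Friday's date stays provisional until I can project growth from junction-confirmed cells.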